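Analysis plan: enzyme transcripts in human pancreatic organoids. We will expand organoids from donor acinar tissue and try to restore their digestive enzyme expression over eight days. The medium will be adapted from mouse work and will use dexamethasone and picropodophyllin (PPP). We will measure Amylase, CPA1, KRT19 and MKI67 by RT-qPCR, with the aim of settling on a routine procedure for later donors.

The primary comparison will be between removing both drugs on day 4 and leaving them in. In adult mouse acinar organoids, four days on and four days off strongly induces Amylase and Cpa1 mRNA, while eight days of exposure forfeits that late rise. This advantage is not established for human cells, but testing only uninterrupted treatment could lead us to reject a useful medium.

1. We will start from acinar clusters and use early passages, expanded with 50 ng/mL EGF, 4 µM CHIR-99021, 0.25 µM CP-673451, 0.5 µM A83-01 and 10% R-spondin1 conditioned medium.
2. The EGF-free base will be Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. These supplements will remain throughout.
3. Each preparation will supply three arms. One will receive base alone. Another will receive 10 µM dexamethasone and 0.2 µM PPP until day 4, then base. The third will receive both drugs until day 8. Vehicle and feeding will be matched.
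4. We will collect RNA on days 0 and 8 and compare Amylase and CPA1 induction within each donor, repeating with independent donors.
5. KRT19 and MKI67 will be descriptive only, since in mouse cultures they fall under either schedule.

The analysis will rank schedules by mRNA recovery. It will neither explain a difference nor demonstrate secretion.

If neither treated arm exceeds base, we will review passage, expansion medium, genotype and drug activity. If uninterrupted treatment exceeds base and matches or beats withdrawal, we will keep the drugs in. If day-4 withdrawal wins, it will become our routine procedure.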